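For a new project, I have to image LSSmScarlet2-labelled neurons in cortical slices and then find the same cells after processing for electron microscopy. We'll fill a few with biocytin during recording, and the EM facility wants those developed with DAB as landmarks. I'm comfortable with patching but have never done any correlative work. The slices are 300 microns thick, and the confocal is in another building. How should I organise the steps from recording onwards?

Do all the fluorescence imaging after light fixation and before any DAB processing, including the peroxidase block. Even 0.3% peroxide for 15 minutes can wipe out LSSmScarlet2 fluorescence, and osmium destroys it too. Agree the fixative and this order with the facility, then rehearse on a spare slice.

- Record with 0.2 to 0.3% biocytin for 15 to 20 minutes, filling three or so cells in an asymmetric pattern. Include a fixable far-red dye so that they show on the confocal, and withdraw slowly.
- Fix immediately in 4% paraformaldehyde with 0.1 to 0.2% glutaraldehyde in 0.1 M phosphate buffer, overnight at 4°C. Notch a corner and note which face is up.
- Carry the slices over in cold buffer, in the dark. Image in buffer with a spacer, exciting at 488 nm and collecting around 600 nm. Take an overview, then stacks including blood vessels, favouring targets within 50 microns of the surface. Check the stacks before moving on, as you can't count on reimaging.
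- Postfix in 2% glutaraldehyde, cryoprotect in sucrose and freeze-thaw. Avoid Triton, which wrecks membranes.
- Resection at 60 to 70 microns, keeping the order. Do any peroxide block now, then wash, incubate in ABC overnight and develop with DAB.
- Photograph the sections before osmium turns them black, and again after flat embedding. Align the images in BigWarp.

If depth limits your imaging, resection before the confocal. DAB obscures cytoplasmic detail, so fill neighbours of the cells whose ultrastructure matters most.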